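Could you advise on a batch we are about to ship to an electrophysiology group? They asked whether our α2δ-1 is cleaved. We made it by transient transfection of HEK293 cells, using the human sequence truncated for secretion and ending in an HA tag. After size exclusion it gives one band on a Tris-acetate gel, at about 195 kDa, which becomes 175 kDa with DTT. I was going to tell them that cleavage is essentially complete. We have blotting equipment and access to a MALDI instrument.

Please hold that message, because your batch is more likely to be mostly uncleaved. The whole band can move down by 20 kDa in such constructs with δ still part of the chain. Why it does so is unknown.

1. Probe reduced and unreduced lanes for HA, on a gel that retains small proteins. Complete cleavage would strip HA from the 175 kDa band and put it near 25 kDa. A strong upper signal with little below means that cleavage is minor.
2. Treat a sample with 10 mM DTT at 4 °C overnight, alongside an untreated control. After desalting, acquire linear-mode spectra with sinapinic acid as the matrix. Release of δ would lower the mass by around 11 kDa plus glycans, while uncut protein should match its control to about 0.1 kDa.
3. If the two answers differ, repeat with denaturant to rule out incomplete reduction.

Tell the recipients which form predominates, without quoting a percentage. If it is the uncleaved one, explain that it is suitable for gabapentin or thrombospondin-4 binding work but may not regulate channels as the mature subunit does.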